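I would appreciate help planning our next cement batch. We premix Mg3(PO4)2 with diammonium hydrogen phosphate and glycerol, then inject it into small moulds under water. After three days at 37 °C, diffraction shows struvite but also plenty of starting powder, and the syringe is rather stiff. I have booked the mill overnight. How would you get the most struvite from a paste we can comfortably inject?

I would use that booking for only a small portion. Finer powder is unlikely to consume your leftovers, and it can almost abolish struvite. It probably seals out water, small moulds notwithstanding, so water-poor dittmarite forms instead.

First, hold your main stock near 13 µm. Next, wet-mill the portion in ethanol to 3–4 µm and dry it. Then combine one part with three parts coarse, which should ease injection considerably while costing some struvite.

Finally, since your recipe may behave differently, compare plateau force and phases against the coarse paste at identical salt and glycerol contents.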